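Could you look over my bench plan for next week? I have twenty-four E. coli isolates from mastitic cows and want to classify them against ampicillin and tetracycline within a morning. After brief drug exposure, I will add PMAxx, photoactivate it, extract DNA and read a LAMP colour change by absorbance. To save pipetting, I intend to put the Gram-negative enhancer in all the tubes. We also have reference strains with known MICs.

Give each antibiotic its own dye recipe. After ampicillin, the enhancer can let dye silence resistant cells, creating false susceptibility that live and heat-killed controls miss. After tetracycline, leaving it out can make susceptible cells appear resistant.

Few strains support this pattern, so begin with your resistant and susceptible references. Incubate about 10^7 CFU/mL at 37°C for 30 minutes with no drug, 16 µg/mL ampicillin or 8 µg/mL tetracycline. Test each undyed, with 25 µM PMAxx, and with PMAxx plus 1× enhancer, using 10 minutes of darkness and 10 of illumination on ice. Add heat-killed and no-template controls.

Express absorbance as (sample − blank)/(no-template − blank), counting values above the similarly scaled no-template mean plus two standard deviations as positive. The right recipe keeps exposed resistant cells near the live signal and makes susceptible cells negative. That will probably mean enhancer for tetracycline only. Cross-check by qPCR.

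Put both drug-exposed references beside every batch of cow isolates. If either fails, record "indeterminate," repeat and confirm by broth microdilution. Until validated locally, all calls are presumptive.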